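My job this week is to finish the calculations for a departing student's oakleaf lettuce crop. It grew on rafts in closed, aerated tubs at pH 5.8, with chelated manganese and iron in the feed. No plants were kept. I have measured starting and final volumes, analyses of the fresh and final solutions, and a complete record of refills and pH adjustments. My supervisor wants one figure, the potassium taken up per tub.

Do I need the discarded plants? I would for manganese, since over half of what leaves the solution can fail to appear in tissue, even with a chelate at this pH. But the request is for potassium, which stays soluble and whose budget normally closes within about 10%. Solution depletion is a sound estimate here.

For each tub, I'll total the potassium in the starting solution, refills and pH adjustments, then subtract final concentration times final volume. I'll report that difference as uptake.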